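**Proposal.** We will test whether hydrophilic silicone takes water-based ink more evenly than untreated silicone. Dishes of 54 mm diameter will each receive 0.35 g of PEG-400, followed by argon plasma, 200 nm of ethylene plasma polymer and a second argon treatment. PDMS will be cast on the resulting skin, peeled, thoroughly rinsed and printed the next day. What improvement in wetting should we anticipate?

**Review.** Readers may fear that leftover liquid PEG will make the ink run, but it dissolves in water and your thorough rinse addresses that.

The weaker point is that a surface film must support a casting while it is still afloat. Whether it manages can depend on the clearance beneath it, even though the treatment that made it never reaches that far. The probable explanation is that the film buckles, and the buckles become supporting legs only if they are long enough to meet the base.

Here they extend about 20–50 μm down, whereas 0.35 g over roughly 23 cm² makes a layer about 135 μm deep. As written, I would anticipate no improvement. The skin will be incomplete, and water will stand at about 115° on the peeled face. You would effectively compare bare silicone with bare silicone, and might conclude that a hydrophilic finish does nothing for printing.

Please specify a PEG depth of 20–30 μm, since transfer fails above about 50 μm. Tare each dish after Ar/O2 activation, flood it at 0.1 g/cm², and let it drain under vacuum, facing downward at about 35°. Sixty minutes should leave about 20 μm in dishes this size. Require a retained mass of about 50–78 mg before plasma treatment. With that revision you can expect water angles of 0–20°, which you should confirm at several spots before applying any ink.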